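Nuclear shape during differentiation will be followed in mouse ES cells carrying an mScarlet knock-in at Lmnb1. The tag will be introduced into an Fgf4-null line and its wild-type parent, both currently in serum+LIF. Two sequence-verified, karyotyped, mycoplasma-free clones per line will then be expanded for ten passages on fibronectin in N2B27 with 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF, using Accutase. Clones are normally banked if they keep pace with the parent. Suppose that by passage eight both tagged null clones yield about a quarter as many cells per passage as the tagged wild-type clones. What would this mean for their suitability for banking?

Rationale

A fourfold shortfall represents about two lost doublings per passage at equal seeding, or a substantial loss at replating, and is too large to dismiss as counting noise. Damage from the tag deserves consideration because lamin B1 fusions can disturb the nuclear envelope. However, the wild-type clones carry the same fusion, and sequence verification and karyotyping make two separate editing accidents unlikely. Agreement between the null clones points towards something they both inherited.

Loss of autocrine FGF4 is the obvious candidate, but it is an incomplete explanation in this medium. PD0325901 already suppresses the main downstream pathway in both genotypes, while LIF and the insulin in N2B27 provide other survival signals. Null cells would ordinarily be expected to self-renew here. Residual ERK activity or other FGF receptor outputs could still benefit the wild type, particularly during attachment after Accutase, so a genotype effect remains possible without being assured.

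The history of the null line also matters. It has passed through gene targeting, cloning and subsequent culture separately from its wild-type parent, and may carry changes that a karyotype cannot reveal. Its present behaviour in serum, which supplies abundant adhesion and growth factors, does not establish how it will tolerate serum-free inhibitor medium on fibronectin. Either that history or the deletion could slow every derivative, tagged or otherwise. The parent relevant to the banking rule is therefore the untagged Fgf4-null line under the same conditions, and the stated comparison does not measure it.

The low yield would not by itself disqualify these clones. A property of the null line in this culture system is the more probable reading, although an interaction with the tag remains a risk. The untagged null line will be adapted and passaged alongside them at matched density, and clones that keep pace with it will be banked. Only a clear deficit against that line would count against their suitability on grounds of growth.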